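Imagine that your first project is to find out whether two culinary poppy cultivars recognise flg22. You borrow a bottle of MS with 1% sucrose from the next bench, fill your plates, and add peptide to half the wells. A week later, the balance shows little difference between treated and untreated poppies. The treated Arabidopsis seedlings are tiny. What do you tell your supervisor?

You say that the peptide works and that the poppies need another experiment. That borrowed bottle contains enough sucrose to mask their growth inhibition. Arabidopsis responds anyway, which is why your positive control gave you no warning. Perhaps the sugar pays the growth cost of defence, but that explanation is untested, and the evidence for sugar itself is still slim.

So move your next seedlings into sucrose-free MS with vitamins, and keep a 1% set alongside to see for yourself. Use the same MS strength, and refresh neither set. Within each, give at least eight seedlings per cultivar 5 µM flg22 and another eight water. Grow them for five to seven days at 23–25 °C under 16-hour days, and weigh them.

Now, for each cultivar and medium, divide the treated mean by the mock mean, subtract that from one, and multiply by a hundred. Without sugar, you are looking for a reduction of about a quarter. Repeat the whole experiment. If a cultivar still shows nothing, check its reactive oxygen burst before you call it insensitive.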